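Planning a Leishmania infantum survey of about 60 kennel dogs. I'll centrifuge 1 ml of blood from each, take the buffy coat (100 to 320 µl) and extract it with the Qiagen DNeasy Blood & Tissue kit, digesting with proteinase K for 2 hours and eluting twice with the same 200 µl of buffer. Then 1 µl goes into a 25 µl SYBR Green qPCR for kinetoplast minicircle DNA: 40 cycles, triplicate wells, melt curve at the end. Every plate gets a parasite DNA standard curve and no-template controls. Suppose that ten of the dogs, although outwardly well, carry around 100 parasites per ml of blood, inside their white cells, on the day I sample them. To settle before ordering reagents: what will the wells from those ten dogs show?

I picture an amastigote inside a monocyte as the blood is drawn. Assuming the tube contains EDTA, it sits sheltered through the wait and spins into the buffy coat with its host. Even if it dies during a few chilled hours, its DNA persists. Two hours of lysis and proteinase K then release its roughly 10,000 minicircles, which bind the silica and emerge in 200 µl.

Could too few finish the journey? A hundred parasites supply about a million minicircles, or 5,000 per well at full recovery. Each well gets only half a parasite's worth, but extraction fragments and disperses the kinetoplast networks. The richest buffy coats could overload the column, yet even 10% recovery leaves about 500 copies. I would need roughly a thousandfold loss before wells began dropping out, which is unlikely.

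Could haem travel with the minicircles and stall the polymerase? Most washes away, and the remainder is diluted 25-fold in the reaction. Residual inhibition might cost a cycle or two, with around ten to spare. I would just scale the lysis buffer and ethanol for buffy coats above 200 µl so that they digest and bind properly.

I expect all ten dogs to be clearly positive in all three wells, at a Cq of roughly 23 to 30 depending on primers and recovery. Their melt peaks should match the parasite standard, with no such product in the no-template controls. I would order the reagents.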